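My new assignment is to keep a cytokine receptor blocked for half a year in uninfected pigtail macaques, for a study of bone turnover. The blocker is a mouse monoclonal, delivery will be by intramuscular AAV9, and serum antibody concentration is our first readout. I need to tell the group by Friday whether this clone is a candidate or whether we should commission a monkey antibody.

Rejecting the clone for being murine could discard a usable reagent. Mouse variable domains can be expressed for months in macaques without immunosuppression, though that rests on one antibody in SIV-infected rhesus, whose weakened immunity might be the explanation.

So I'll put our unchanged domains on macaque constant regions, include three miR-142 target sites, and dose two or three uninfected, AAV9-seronegative pigtails. I'll measure serum antibody, anti-drug antibodies and receptor blockade through week 13. Collapsing expression alongside rising anti-drug antibodies would send me to another clone, grafting or immunosuppression. A plateau with sustained blockade means we keep this one.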